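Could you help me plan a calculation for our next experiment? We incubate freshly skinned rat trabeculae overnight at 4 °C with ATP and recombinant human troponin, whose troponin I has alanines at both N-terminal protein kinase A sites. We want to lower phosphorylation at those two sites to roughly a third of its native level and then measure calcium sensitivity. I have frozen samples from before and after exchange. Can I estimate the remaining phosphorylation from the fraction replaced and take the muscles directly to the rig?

Use the ordinary dilution estimate and measure the muscles directly after washing out the free troponin.

That estimate can fail when wild-type troponin enters fresh tissue overnight with ATP. Retained kinases probably phosphorylate the incoming protein, and anyone needing a phosphate-free baseline then has to finish with lambda phosphatase. Your construct has alanines at the two sites you are counting, and alanine cannot accept phosphate. Every molecule that goes in therefore dilutes phosphorylation at those sites as intended. Phosphatase would erase the residual level you want and alter other proteins too.

Here is the plan.

1. Determine the starting level, P, from a Phos-tag Western of your pre-exchange samples. Add the monophosphorylated band's intensity to twice that of the bisphosphorylated band, then divide by the total for all three bands.
2. Determine the replaced fraction, f, from troponin T. The human protein migrates more slowly than the rat protein, so divide the human signal by their sum, using detection that responds equally to both.
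3. Calculate the remainder as (1 − f) × P. Reaching a third of the native level requires replacing about two thirds of the troponin.
4. Confirm the estimate on your post-exchange samples with an antibody specific for those phosphorylated sites, normalized to loading. Only the remaining rat protein can contribute. If you prefer Phos-tag here, include standards for the construct and for rat troponin I, since the species migrate differently.
5. Rinse each trabecula in relaxing solution, mount it and set sarcomere length. Record force across your calcium series, repeat a maximal activation to check for rundown, and fit the Hill equation to obtain pCa50.

Report f and the estimated phosphorylation alongside each pCa50, and state that the estimate applies to those two sites. When comparing with native muscle, remember that the exchange also changes the species of the troponin.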